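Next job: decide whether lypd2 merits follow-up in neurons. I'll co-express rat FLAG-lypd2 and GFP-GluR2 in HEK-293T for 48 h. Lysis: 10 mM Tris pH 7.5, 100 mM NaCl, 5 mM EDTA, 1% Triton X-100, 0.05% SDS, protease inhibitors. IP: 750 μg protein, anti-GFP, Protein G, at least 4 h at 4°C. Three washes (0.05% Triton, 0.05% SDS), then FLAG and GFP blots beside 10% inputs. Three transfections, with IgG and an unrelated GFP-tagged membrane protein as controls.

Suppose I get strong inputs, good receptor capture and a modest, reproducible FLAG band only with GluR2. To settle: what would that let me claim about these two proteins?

Lypd2 is a GPI-anchored Ly6 protein, and cold Triton can leave such proteins in detergent-resistant membrane patches. Could it come down just by sharing a patch or micelle with the receptor? General membrane carryover should also bring FLAG down with the unrelated GFP-tagged membrane protein, given comparable capture, which the GFP blot will show. That lane is blank in this scenario. Carryover would have to favour GluR2 and survive 1% Triton with some SDS, hours of incubation and three washes. Anything that selective and persistent would still be an association worth pursuing.

The same control argues against binding to GFP, and the IgG lane covers sticking to antibody or beads. Three transfections make a one-off artefact unlikely. A modest band beside strong inputs is unsurprising, since only part of each overexpressed protein will be in a complex and some will dissociate during washing. Its intensity says little about affinity or stoichiometry.

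I could claim that lypd2 reproducibly and selectively co-immunoprecipitates with GluR2 when both are expressed in HEK-293T cells, consistent with their being in a shared complex. Direct contact and effects on receptor function remain separate questions. That is enough to justify the neuronal follow-up, starting with endogenous co-IP and surface colocalization, then AMPA receptor currents after changing lypd2 levels.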